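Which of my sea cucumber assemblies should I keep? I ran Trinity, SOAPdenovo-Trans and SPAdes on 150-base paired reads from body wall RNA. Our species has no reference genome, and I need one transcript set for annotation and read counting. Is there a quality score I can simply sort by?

Either standard score, used alone, largely decides the outcome beforehand. RSEM-EVAL likes completeness and forgives extensive duplication and misassembly despite penalizing size, so it often picks Trinity. TransRate likes clean, nonredundant contigs and forgives fragmentation, so it often picks SPAdes. Experience varies between groups, so see whether yours disagree by running both with the same reads and minimum contig length. Drop candidates clearly short of complete BUSCOs or proteins recovered nearly whole on one contig. From comparably complete survivors, keep the one lowest in duplicated BUSCOs and uncovered bases.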